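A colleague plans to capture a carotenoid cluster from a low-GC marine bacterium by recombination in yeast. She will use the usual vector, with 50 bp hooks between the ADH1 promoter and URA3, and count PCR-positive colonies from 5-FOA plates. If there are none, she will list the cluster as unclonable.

That verdict could blame the cluster for a failure of the vector. Some Streptomyces clusters give nothing with short hooks, yet mostly correct clones when 1 kb arms flank the entire promoter–URA3 cassette. This benefit is not established for other genera or low-GC DNA, so she can test it. She would build that version, cut between promoter and gene, and transform equal amounts of both vectors using the same spheroplasts and digest. After plating on 5-FOA and checking both ends and the middle by PCR, she should adopt whichever gives more correct clones.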